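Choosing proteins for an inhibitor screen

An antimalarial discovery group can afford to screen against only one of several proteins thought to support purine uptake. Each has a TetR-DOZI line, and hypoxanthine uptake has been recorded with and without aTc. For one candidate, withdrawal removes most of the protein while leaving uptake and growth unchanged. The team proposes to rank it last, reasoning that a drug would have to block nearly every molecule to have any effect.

This ranking assumes that uptake on aTc is normal. An engineered line may, however, have lost much of its transport before withdrawal, through incomplete translation, tagging or selection. A protein whose function is easily disrupted can then appear to be present in great excess.

Before ranking, measure initial uptake per cell in each line and its unmodified parent, at matched stages, with and without aTc. Divide the line's rate on aTc by the parent's rate on aTc to obtain B. Divide the line's rate off aTc by its rate on aTc to obtain W. Provided the parent does not respond to aTc, B × W is the share of normal uptake that survives. Tabulate all three with confidence intervals.

The argument for a low rank holds when both ratios are near one. A candidate with low B should remain under consideration while independent clones, a tag-only control and a knockout establish the cause. How often such defects occur is unknown, so check every line.

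Growth in rich medium cannot replace this comparison. Parasites missing more than half their permeability may grow normally there, yet struggle at more physiological nutrient levels.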